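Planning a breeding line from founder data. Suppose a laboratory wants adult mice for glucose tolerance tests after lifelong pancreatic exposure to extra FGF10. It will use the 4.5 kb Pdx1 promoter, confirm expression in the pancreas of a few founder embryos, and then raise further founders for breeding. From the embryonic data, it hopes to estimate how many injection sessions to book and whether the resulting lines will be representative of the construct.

Both estimates depend on which founders survive, and pancreatic data alone cannot reveal that. This construct is also active in the lung. About half of founders develop enlarged, malformed lungs, and deaths occur around birth. A budget that treats every expressing embryo as a future breeder will be too optimistic, and the animals that do breed will be a selected group.

The embryonic survey should therefore proceed as follows.

First, choose the number of founders. An effect of frequency p appears at least once among n founders with probability 1 − (1 − p)^n. At one half, five founders give about 97%. This is enough to encounter the defect, although it will not measure its frequency precisely.

Second, collect before any are lost at birth, at E14.5 or E18.5. Keep lungs, pancreas, stomach and duodenum from all founders and from nontransgenic littermates. The later age suits this project, since enlarged lobes and widely spaced terminal branches can be scored shortly before the animal would need to breathe.

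Third, handle every lobe as a separate specimen. The defect sometimes occupies only one, so a single sample can pass an affected founder as normal.

Fourth, establish local production with transgene-specific RT-PCR and in situ hybridization. Protein staining is insufficient because FGF10 is secreted and spreads. Sections must come from several levels, as the strongest signal is confined to isolated cells or small clusters.

Fifth, judge everything against the littermates. A transgenic lobe with ordinary anatomy and no detectable transgenic protein may have been exposed at an earlier stage.

The proportion with abnormal lungs is not itself a death rate, so it should be used as a warning of losses without being converted directly into a number of breeders. The laboratory should complete the survey of all lobes before booking the breeding work, allow for losses at birth, and describe any resulting line as derived from survivors.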